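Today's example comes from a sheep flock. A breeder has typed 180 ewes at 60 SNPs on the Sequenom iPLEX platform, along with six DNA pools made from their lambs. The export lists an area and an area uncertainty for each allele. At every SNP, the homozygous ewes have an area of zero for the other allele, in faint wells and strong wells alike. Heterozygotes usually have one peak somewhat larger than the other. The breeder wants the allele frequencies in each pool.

Before we calculate anything, ask what an absent allele looks like in these data. On some panels it picks up a small area, probably from baseline noise, and the homozygotes smear toward the heterozygotes. In that case you would subtract each peak's uncertainty from its area before forming a proportion. You would also calibrate the pools against all three genotype means, since a heterozygote correction cannot repair displaced endpoints.

Now look at our ewes. The absent allele reads zero, even in faint wells, where a stray area would matter most. Our homozygotes already sit at 0 and 1. Subtraction has nothing to tighten, and it could erase a weak real peak from a rare allele in a pool.

So we use the ordinary calculation. For each SNP, let k be the mean of area_A / area_B among the heterozygous ewes. The frequency of B in a pool is then k × area_B / (area_A + k × area_B). That handles the unequal peaks. If you can, type one pool's lambs individually and compare the answer with their allele counts.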